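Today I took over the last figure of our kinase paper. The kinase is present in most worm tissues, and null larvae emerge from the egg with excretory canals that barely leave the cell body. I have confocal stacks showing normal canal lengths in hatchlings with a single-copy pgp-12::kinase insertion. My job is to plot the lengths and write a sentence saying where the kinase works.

I can only write "consistent with action in the excretory cell." These canals grew in embryos, where pgp-12, like glt-3, also drives expression elsewhere. Whether our insertion does is unknown, so I'll image a matching reporter in whole embryos throughout outgrowth. Then I'll repeat the rescue with the cleaner 785 bp T28H11.8 promoter, remembering that its late onset makes failure ambiguous. If I confirm by ZF1 depletion, I'll need tag-only, no-driver worms, since endogenous ZIF-1 attacks tagged proteins in early somatic cells. An early kinase requirement would mean using zif-1(gk117).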